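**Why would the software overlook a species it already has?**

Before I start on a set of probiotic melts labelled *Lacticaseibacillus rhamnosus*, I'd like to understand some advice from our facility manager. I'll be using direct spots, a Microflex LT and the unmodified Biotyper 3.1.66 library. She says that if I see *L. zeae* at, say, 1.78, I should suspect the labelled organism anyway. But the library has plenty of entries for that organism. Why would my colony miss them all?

The reason is unsettled. The software picks the nearest stored spectrum, and similar protein profiles and uneven library coverage may contribute, but neither is an established explanation.

Your manager is right about what happens, though. On that setup, some supplement *L. rhamnosus* gets called *L. zeae* at 1.700–1.999 and is missing from its own hit list, so reading further down won't help. PCR works whatever the cause. Treat your colony as probable *L. rhamnosus* and start with the species-specific primers PrI/RhaII, plus controls. Expect a band, back it up with a second specific PCR, and report *L. rhamnosus*.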